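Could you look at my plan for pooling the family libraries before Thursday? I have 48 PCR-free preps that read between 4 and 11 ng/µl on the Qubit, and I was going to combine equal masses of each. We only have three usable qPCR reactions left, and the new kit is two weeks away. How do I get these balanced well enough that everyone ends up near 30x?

I'd make your equal-mass pool as a small trial, sequence it shallowly, and rebalance from the index counts. Qubit also measures fragments that lack two adapters, and that fraction varies between PCR-free preps, so equal masses can give quite unequal coverage. Read counts tell you what actually clusters.

Take about 10 ng of each library, diluting first if needed so you pipette at least 2 µl, and keep the rest. If fragment sizes differ, pool by molarity: nM is ng/µl multiplied by 1,515 and divided by the length in base pairs. Run the pool on an iSeq or MiSeq Nano, which can finish in about a day. A million reads gives roughly 20,000 per library, which is plenty.

For the final pool, multiply each trial volume by the target share (1/48, or 2.08%) divided by its observed share, then scale everything up together. A library at 1.4% therefore needs about 1.5 times as much. Use the same tubes and dilutions, and check the index assignment of anything near zero before adding more.

Save the three qPCR reactions for the final pool, to set the loading concentration. They won't stretch to a standard curve, so run two on the pool and one on a previously sequenced PCR-free library of similar size, and treat the result as approximate. Better still, ask your sequencing facility to quantify it. If they can do all 48 by Thursday, that is a good substitute for the trial run.

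If neither is possible in time, use the equal-mass pool for the first quarter to half of your production sequencing, then repool according to the coverage each sample still needs. This costs little extra, provided you can split the lanes across runs. If everything must go in one run, I'd wait for the kit or budget for top-ups. Either way, aim for about 120 Gb raw per person to allow for duplicates and remaining imbalance.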